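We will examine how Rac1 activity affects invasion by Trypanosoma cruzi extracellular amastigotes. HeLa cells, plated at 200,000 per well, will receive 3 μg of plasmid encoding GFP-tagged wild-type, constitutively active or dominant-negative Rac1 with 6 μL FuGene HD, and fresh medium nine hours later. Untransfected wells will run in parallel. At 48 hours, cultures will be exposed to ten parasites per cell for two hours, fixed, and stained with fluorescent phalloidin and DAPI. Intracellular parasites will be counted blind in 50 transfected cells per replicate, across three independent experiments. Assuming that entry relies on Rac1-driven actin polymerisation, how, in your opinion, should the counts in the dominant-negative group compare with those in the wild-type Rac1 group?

Your comparison depends on the two groups differing mainly in Rac1 activity. FuGene and GFP overexpression can disturb cells, but both groups receive the same reagent, DNA dose and tag, followed by 39 hours in fresh medium. To reverse the result, that disturbance would have to be large and specific to one construct, which is unlikely. It matters more for comparisons with untransfected wells.

The dominant-negative approach was established in adherent mammalian cells and relies on the mutant tying up the exchange factors that activate endogenous Rac1. HeLa cells at 48 hours suit it well. Counting by DAPI and phalloidin relies on recognisable particles and a visible cell boundary. Amastigotes have a distinctive nucleus and kinetoplast, but they also stick to the surface, so scoring attached ones could shrink the difference. Washing and focusing through the actin cortex should leave too few mistakes to erase it.

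You should see fewer intracellular parasites per GFP-positive cell with dominant-negative Rac1 than with wild-type Rac1, and probably fewer infected cells. Expect a partial reduction, since inhibition varies with expression and Cdc42 can support some entry. Extra wild-type Rac1 may itself raise uptake somewhat, widening the gap.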